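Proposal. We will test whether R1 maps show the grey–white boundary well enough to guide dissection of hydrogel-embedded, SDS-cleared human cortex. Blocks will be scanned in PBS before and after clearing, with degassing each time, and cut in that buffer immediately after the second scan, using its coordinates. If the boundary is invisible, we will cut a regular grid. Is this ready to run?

Review. Air bubbles are the obvious concern, but degassing covers that.

Clearing changes more than its target, which causes trouble whenever the whole outcome is attributed to that target. Cleared blocks swell as they lose lipid, and dilution probably accounts for some of their faded contrast. Anyone estimating the lipid share would need another scan with the size restored.

You, however, are asking only whether the boundary is visible in the state in which you will cut. Swelling may well help to hide it, but you would choose the grid whatever the reason, and your coordinates already come from the enlarged block. The PBS scan answers your question directly, so run the plan as written.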